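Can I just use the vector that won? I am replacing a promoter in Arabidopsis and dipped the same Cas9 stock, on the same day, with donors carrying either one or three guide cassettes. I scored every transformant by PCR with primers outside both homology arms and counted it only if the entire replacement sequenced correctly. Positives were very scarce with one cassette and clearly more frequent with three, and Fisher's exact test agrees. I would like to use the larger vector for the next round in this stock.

Yes, use the three-cassette vector.

An apparent win can mislead when it is based on junction bands. If a lone guide already produces knock-ins efficiently, adding cassettes can sharply reduce correct alleles while those bands stay common. You counted complete, sequenced replacements, so your measurement cannot be concealing that loss. Your single cassette also performed poorly, which is when additional ones have a reasonable chance of helping.

Plan the next round in the ordinary way. Divide the confirmed plants from the larger vector by all the transformants you screened for it to get p. Then screen about 3/p plants for a 95% chance of at least one new line, allowing extra if your estimate rests on few positives. Keep the same genotyping standard and confirm inheritance in the progeny.

Evidence about cassette number is still sparse, and labs do not all see the same thing. When you change locus or Cas9 stock, start with one cassette and check any additions against it, just as you did here.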